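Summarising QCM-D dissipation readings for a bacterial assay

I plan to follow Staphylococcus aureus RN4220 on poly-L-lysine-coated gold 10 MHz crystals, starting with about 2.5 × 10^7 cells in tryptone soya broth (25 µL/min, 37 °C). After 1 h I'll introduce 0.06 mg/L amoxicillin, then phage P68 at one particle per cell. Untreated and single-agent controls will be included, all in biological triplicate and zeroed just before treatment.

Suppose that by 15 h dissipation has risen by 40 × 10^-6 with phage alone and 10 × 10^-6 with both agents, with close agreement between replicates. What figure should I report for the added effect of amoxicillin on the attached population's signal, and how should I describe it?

I get a difference of 10 − 40 = −30 × 10^-6, which is 75% of the rise with phage alone. If that misled me despite close replicates, where would the error have entered?

Amoxicillin might adsorb to the sensor and shift the signal itself. But 0.06 mg/L is only about 0.16 µM of a small molecule, in broth already rich in peptides. Even a full monolayer would be thin and nearly rigid, contributing roughly well under 1 × 10^-6. That cannot explain 30 × 10^-6, and the amoxicillin-only trace would expose an abrupt shift.

The step the controls cannot check is translating dissipation into cell numbers. It also reflects stiffness, attachment and debris near the surface, and a cell-wall antibiotic could alter these appreciably. That matters for a claim about killing, but I am only describing the signal.

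I would report that adding amoxicillin reduced the dissipation rise at 15 h by 30 × 10^-6, or 75%, relative to phage alone, with the replicate uncertainty. This is consistent with stronger suppression of the attached population, although the signal still rose. I would not call it 75% killing, and any claim of synergy needs the untreated and amoxicillin-only values.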